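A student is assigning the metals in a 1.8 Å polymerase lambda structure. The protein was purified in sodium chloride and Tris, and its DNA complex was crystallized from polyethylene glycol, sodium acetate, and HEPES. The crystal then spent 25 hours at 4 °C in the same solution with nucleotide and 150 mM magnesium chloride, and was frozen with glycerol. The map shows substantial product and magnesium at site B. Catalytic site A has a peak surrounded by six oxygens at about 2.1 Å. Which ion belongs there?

The density at a metal site is an average over all unit cells, so its scattering is approximately the sum of each ion's electron count multiplied by its occupancy. Only ions that the sample has encountered can contribute.

When a crystal grows in concentrated calcium, that ion can remain the majority at site A after a day in magnesium, despite product formation and exchange at B. A full site with calcium fraction f then holds 18f + 10(1 − f) electrons. Equating this to 18p, where p is the occupancy from a calcium-only fit, gives f = (18p − 10)/8.

This crystal, however, was prepared, grown, and soaked without calcium. Thus f is zero, there is no reason to build a calcium mixture, and the ordinary assignment applies.

1. List the candidates. The solutions supply magnesium and sodium, and the visible peak excludes a wholly empty site.

2. Choose between them by geometry. Both ions have 10 electrons, so peak height cannot separate them. Magnesium-oxygen distances are near 2.1 Å, whereas sodium gives about 2.3-2.5 Å. Six oxygens at 2.1 Å indicate magnesium.

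3. Build magnesium and refine under loose distance restraints, so that the data determine the bond lengths. Confirm that they stay near 2.1 Å.

4. Refine its occupancy to no more than one, keeping its B-factor near those of the coordinating atoms. Repeat from another starting value to check convergence.

5. Refine site B and the reactant/product fractions independently, since each describes a different quantity.

6. Inspect the difference map. A flat map and a reasonable B-factor show that the model accounts for the scattering.

Provided these routine checks hold, the student should report magnesium at site A with its approximate occupancy.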